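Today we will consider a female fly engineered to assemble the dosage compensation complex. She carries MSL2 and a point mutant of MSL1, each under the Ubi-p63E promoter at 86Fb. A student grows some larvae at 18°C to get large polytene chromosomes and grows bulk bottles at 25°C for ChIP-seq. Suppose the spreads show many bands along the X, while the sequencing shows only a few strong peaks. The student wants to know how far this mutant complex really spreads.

First, repeat one assay at the other's temperature, with an unmutated control at the same copy number. Until you do, you cannot assume these larvae contain equal amounts of the complex.

Why not, when the promoter is constitutive? You might reason that cooling slows synthesis and degradation alike. If you have used GAL4/UAS, you might predict less protein. Yet MSL1 and MSL2 made from these Ubi constructs can be more plentiful at 18°C, and a surplus can help a weak complex occupy sites it would otherwise miss. Nor should you expect the partners to buffer each other, since extra MSL1 raises MSL2.

The evidence is narrow and gives us no correction factor, so measure your own. Blot female salivary glands for both proteins alongside twofold dilutions and wild-type males. Normalize to loading, then divide the 18°C value by the 25°C value, and repeat with independent rearings. A ratio consistently above one means the larvae used for spreads had a higher dose. A ratio near one sends you looking for other differences between the assays.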